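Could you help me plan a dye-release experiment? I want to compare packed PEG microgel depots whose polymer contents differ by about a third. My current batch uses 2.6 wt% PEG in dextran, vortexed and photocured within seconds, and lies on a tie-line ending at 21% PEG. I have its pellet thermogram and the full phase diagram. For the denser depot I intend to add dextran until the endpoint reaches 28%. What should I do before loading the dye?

Make the denser depot by raising overall PEG, and verify the contrast before measuring release. Curing within seconds appears to trap partly homogenized phases, so extra dextran alone will probably leave polymer content little changed. You could then wrongly conclude that content has no effect on release.

Prepare 2.6, 3.9 and 5.2% PEG, using the diagram to keep each mixture comfortably two-phase and mostly dextran-rich. Cure every tube equally quickly, since prolonged standing increases content. Wash, swell and pack the pellets alike, then divide each thermogram's loss at about 350–425 °C by wet mass.

Fit content = a + bP, where P is overall PEG, and solve for 1.33 times your baseline content. Expect to need more than a third extra PEG, because the response is less than proportional. These values describe the packed depot, including water between particles.

The rule has only narrow support, so also make your proposed extra-dextran batch as a check. It should resemble your current one. If it follows the endpoint instead, your process may be closer to equilibrium.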